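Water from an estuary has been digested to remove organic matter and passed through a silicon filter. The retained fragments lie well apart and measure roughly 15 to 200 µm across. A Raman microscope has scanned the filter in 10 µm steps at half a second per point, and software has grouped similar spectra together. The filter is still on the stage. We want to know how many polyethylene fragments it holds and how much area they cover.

A fragment's Raman spectrum weakens towards its edge, where less material lies in the laser focus. At short exposures, rim spectra become too noisy to join the polymer cluster.

Picture a disc of radius r that loses a rim of width w. The fraction of its area recovered is (1 − w/r)². Losing the outer 40% of the radius leaves only 36% of the area, and once w reaches r the fragment vanishes. These losses accumulate rather than cancel. Patchy assignment can also split fragments, which makes the count less predictable. A quick map may therefore show around half the particles and a third of the area, although these are not correction factors.

Since the centre usually still reveals the polymer, it follows that spectra should supply identity while a photograph supplies outlines.

1. Clamp the filter flat and photograph it in darkfield, giving the smallest target more than about 50 pixels of area.
2. Blur lightly. Because one global threshold misses faint fragments, threshold each pixel against its Gaussian-weighted local mean minus a constant. Start with windows of 49 pixels for large particles and 9 for small ones.
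3. Tune the windows, constants and size boundary on several hand-marked images, minimising the mean relative error in count, area and summed Feret diameters. Inspect misses and false detections separately.
4. Collect about 20 s of signal at each centre, moving well inside the material on curved or hollow pieces, and match it to a library. Confirm on some fragments that several positions agree.
5. Count the polyethylene matches and sum their optical areas. If you measure a random n of N objects, multiply both totals by N/n.

This reasoning assumes visible, separate fragments of uniform composition. Findings also differ between laboratories, so test it. Overlay your map on the photograph, rejoin split pieces, and divide the mapped area by the optical area of confirmed fragments.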